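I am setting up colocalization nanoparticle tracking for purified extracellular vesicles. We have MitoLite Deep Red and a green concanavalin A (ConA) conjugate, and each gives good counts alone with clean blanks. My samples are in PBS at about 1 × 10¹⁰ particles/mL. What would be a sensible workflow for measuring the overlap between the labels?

Give MitoLite time with the vesicles before any ConA enters the tube. A combined master mix looks harmless because the targets differ, yet it can leave you with hardly any MitoLite events and therefore hardly any overlap.

Pipette 1 µL of MitoLite working solution into 10 µL of sample and keep it dark at room temperature. The ideal wait is unsettled, so begin with an hour. Follow with 1 µL of ConA, with no wash between. At about the two-hour mark, bring the volume to 1 mL with PBS and record scatter and both colors.

On your first day, run unstained, single-dye and both-at-once tubes alongside, keeping volumes, concentrations and exposure times comparable. This matters because the approach has had little validation. Express each color as a fraction of scatter, then divide the dual-stain value by the single-stain value. If that ratio falls further below one than replicate variation explains, wait longer before adding ConA or lower its dose. Once both channels hold up, quote the overlap as a share of each separately.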